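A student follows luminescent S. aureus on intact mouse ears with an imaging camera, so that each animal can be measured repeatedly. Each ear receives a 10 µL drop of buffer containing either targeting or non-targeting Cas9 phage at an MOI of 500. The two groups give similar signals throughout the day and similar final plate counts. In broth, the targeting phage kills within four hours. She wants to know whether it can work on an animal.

**Do the matching curves show that the construct is inactive?**

They do not. The drop can evaporate in around 15 minutes, far short of four hours. Even bacteria that have received the DNA probably need continued hydration to produce Cas9 and guide RNA. A different readout does not remove that need.

**What should she change?**

She should blend the same 10 µL dose into about 40 µL of sterile hydrogel that harms neither phage nor bacteria, coat the colonized area and leave it wet. A pilot should confirm that moisture lasts through the four hours. Otherwise, all groups need more gel or a non-absorbent cover. Non-targeting and phage-free controls get identical gel, since it could affect both growth and the light detected.

**How can she tell whether the change helped?**

She should run both phages in each vehicle and plate the ears, including bacteria from any covers. Killing in each vehicle equals non-targeting minus targeting mean log₁₀ CFU. This check matters because the evidence is sparse, and improved contact could also explain a benefit.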